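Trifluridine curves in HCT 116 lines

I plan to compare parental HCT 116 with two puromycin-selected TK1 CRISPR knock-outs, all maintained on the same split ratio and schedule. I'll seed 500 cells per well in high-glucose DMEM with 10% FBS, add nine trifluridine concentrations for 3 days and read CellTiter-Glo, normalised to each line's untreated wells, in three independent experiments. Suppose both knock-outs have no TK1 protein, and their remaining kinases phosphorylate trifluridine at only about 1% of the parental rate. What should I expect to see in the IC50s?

Expect both knock-outs to be strongly resistant, with similar IC50s that are roughly tens of times to a hundred times the parental value. If the parental IC50 is a few micromolar, that puts the knock-outs at roughly one hundred to several hundred micromolar.

Trifluridine must be phosphorylated before it can inhibit thymidylate synthase or be incorporated into DNA, and TK1 normally performs that first step. With only 1% of the phosphorylation rate remaining, cells need far more drug to build up the same amount of active nucleotide. Simple proportionality predicts a hundredfold shift, but that is only a guide. The shift could be smaller if parental TK1 is in excess or if high concentrations cause toxicity independent of phosphorylation, and larger if the remaining kinases saturate.

Slower growth of the selected clones is worth a thought, since fewer rounds of DNA replication in three days can make cells look resistant. However, these lines are maintained on the same split ratio and schedule, and a substantially slower clone would fall further behind at every passage. TK1 is also dispensable for growth in ordinary medium, because de novo synthesis supplies thymidine nucleotides. With HCT 116 doubling roughly once a day, nearly all cells should pass through S phase during exposure. A modest growth difference might move the IC50 by something like twofold, which would not change the interpretation of a shift this large.

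Spread your nine concentrations widely enough to capture both curves, for example in threefold steps from about 0.15 μM to 1 mM, with solvent matched across wells. Report each knock-out's IC50 as a fold change over parental across the three experiments. If a knock-out never falls to 50% viability, give its IC50 as greater than the top concentration and its resistance as a lower bound.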